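RNA stuck to antibody-coated beads can survive both washing and a digestive enzyme. When such beads hold vesicles being loaded by electric pulses, it masquerades as cargo, making pulsed and unpulsed samples look alike. Adding carrier RNA first reduces the problem. Generally, a sticky holder can bury the difference between test and control.

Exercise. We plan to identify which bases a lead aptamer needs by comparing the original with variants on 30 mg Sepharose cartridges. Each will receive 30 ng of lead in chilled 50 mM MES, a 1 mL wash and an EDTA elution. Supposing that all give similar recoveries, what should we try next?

Solution. Every sample shares a large surface, whose many weak contacts can outweigh a specific difference. Lead behaves like the stray RNA, with backbone and Sepharose as the holder. In MES they retain it without the correct sequence, so inactive variants look competent and essential bases seem dispensable.

Before making more variants, suppress that retention. Extra nucleic acid would itself bind lead, so the carrier trick needs adapting. Use 5 mM MgCl₂ at pH 6.0, which probably covers the unwanted sites. Condition, load and wash in it at 4 °C, with a 5 mL wash, then elute slowly at room temperature. Confirm about 80% recovery for the original and about 10% for poly-T, and judge each variant against those benchmarks.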